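Milling the powder for a premixed magnesium phosphate bone cement is meant to help it react with incoming water and form the mineral struvite. Very fine powder, however, yields hardly any struvite, probably because tight pores and a hardened skin keep water out.

Adding 1,3-diaminopropane to an acetoacetate-bearing polymer is meant to tie its chains together and raise its softening temperature. A large excess brings that temperature down, probably because linkers attached at one end close into rings. In both cases, pushing to the far end of the scale gives less of the desired result.

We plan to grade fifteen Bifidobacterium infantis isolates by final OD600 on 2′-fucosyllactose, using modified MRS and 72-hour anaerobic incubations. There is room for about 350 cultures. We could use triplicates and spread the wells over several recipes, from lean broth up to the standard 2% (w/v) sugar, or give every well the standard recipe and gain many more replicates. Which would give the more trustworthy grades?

The second design stakes everything on the far end of a scale, where a downturn would be invisible.

- The input being increased is fineness, linker or sugar.
- The desired result is struvite, heat resistance or biomass.
- The tempting assumption is that excess does no harm.
- The resulting error is to underrate the cement, polymer or isolate.

Extra replicates would only make an underestimate more precise. The materials cannot tell us where a bacterial optimum lies, or why. It is a particular, unexplained fact that B. infantis biomass can peak around 0.4–0.8% 2′-fucosyllactose and be almost halved at 2%. This rests on one strain, and others may peak elsewhere. Too little sugar also lowers yield.

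Take the first design. Use 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, varying only the sugar, and add no-sugar and lactose controls, splitting the isolates between two runs to make room. Plot blank-corrected final OD against concentration, confirm each peak independently, and report every grade with the concentration that produced it.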